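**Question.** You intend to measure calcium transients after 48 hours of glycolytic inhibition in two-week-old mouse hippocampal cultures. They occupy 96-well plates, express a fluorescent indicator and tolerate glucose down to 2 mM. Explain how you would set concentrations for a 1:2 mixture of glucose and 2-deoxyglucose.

**Model answer.** The stated tolerance comes from undisturbed cells. Whatever shows itself only under pressure is missed when none is applied. Dormant beetles can seem flightless when tossed, yet fly off a wet, water-bound tile, probably because escape then matters.

The pressure here is 2-deoxyglucose. Ignoring it underestimates how much glucose is needed, so signals lost through death could be read as reduced activity.

Nor does the ratio guarantee safety. Glucose that is adequate alone can be insufficient in the mixture, and death tends to climb as both concentrations fall. I would start at 10/20 mM, which can leave viability unchanged, and titrate through 5/10 and 2/4 mM against mannitol controls with equal glucose. I would select a mixture without excess propidium iodide staining beyond 48 hours, then verify that it lowers NADH/NAD+.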